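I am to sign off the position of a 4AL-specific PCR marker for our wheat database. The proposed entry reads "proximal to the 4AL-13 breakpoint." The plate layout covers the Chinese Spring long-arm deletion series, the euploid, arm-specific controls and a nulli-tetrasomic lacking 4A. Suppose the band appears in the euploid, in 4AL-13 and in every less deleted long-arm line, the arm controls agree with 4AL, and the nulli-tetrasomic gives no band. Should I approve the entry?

What would make me distrust a band in 4AL-13? That stock holds sequence from near the tip as well as the inner part of the arm, so a distal marker can amplify from it and pass for a proximal one. Such a marker gives itself away by being absent from lines that have lost less of the arm. The danger arises when someone reads 4AL-13 alone or overlooks those absences.

Here every less deleted line has the band. That is the fully nested pattern I expect of a locus on the centromere side of the break: it survives the large deletion and all the smaller ones. The blank in the stock without 4A ties the product to the right chromosome, and the arm controls tie it to the long arm.

Several distal breakpoints are misordered by their published values, but swapping lines that are all positive changes nothing about this call. With that pattern I have no reason to ask for another plate. I'll approve the entry as written.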